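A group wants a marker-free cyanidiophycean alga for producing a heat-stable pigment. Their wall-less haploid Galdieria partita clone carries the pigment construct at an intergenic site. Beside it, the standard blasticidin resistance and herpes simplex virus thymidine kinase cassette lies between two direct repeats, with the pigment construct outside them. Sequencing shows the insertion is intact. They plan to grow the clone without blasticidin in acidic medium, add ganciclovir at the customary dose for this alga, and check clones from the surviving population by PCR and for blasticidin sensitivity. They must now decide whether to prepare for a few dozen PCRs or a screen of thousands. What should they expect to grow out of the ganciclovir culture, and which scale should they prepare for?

Ganciclovir kills cells that have working viral thymidine kinase, so survivors could have lost that activity in more than one way. Recombination between the direct repeats would remove the whole cassette and leave the pigment construct. A mutation in the kinase would also allow survival, while leaving blasticidin resistance in place. The screening effort depends on the ratio of these events, however rare each is in the starting culture.

Both kinds of survivor should tolerate the drug equally well, and I see no reason for a mutant still carrying the cassette to grow faster. What separates them is how often they arise. Inactivating a gene of about a kilobase takes an uncommon replication error. Excision uses nearby identical sequences in an organism whose homologous recombination is efficient enough for targeted integration. I would expect excision to be the more frequent event, although the repeat length is not given and very short repeats would narrow its advantage.

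A second copy of the kinase could block selection after a single excision, but this clone is haploid and its insertion has been sequenced. That sequencing also argues against starting with an already broken kinase. Silencing is possible, though nothing about this standard cassette or site points to it.

I might worry that hot acid would degrade ganciclovir or limit its uptake, allowing unchanged cells through. However, the dose is the customary one for this alga, which is ordinarily grown in acid, so those conditions are already allowed for. The pigment construct lies outside the repeats and gives no obvious protection from the drug. An early kinase mutant could take over one culture by chance, but that should be the exception.

I expect the culture to grow out mostly marker-free, blasticidin-sensitive cells that retain the pigment construct and one repeat, perhaps with a minority of kinase mutants. I would prepare for a few dozen PCRs, testing about 24 isolated clones across the locus and confirming blasticidin sensitivity as planned. Even if only one survivor in five were correct, that would almost certainly find one. I am fairly confident this scale will suffice.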